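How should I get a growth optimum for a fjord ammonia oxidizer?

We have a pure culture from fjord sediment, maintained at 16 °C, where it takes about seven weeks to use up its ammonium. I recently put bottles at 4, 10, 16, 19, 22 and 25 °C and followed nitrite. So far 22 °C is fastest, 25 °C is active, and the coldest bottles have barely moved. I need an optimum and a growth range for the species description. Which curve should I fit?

Hold off on fitting. A slow, cold-adapted ammonia oxidizer can start fastest at a temperature it cannot sustain, so your first batch may put both the optimum and the upper limit several degrees too high. One subculture will not settle it, because slowing can continue beyond the second passage. You want the fastest temperature whose rate stays stable through at least three passages.

Heat damage may build up over generations, though that explanation is untested. A passage allows only log2(1/f) doublings, where f is the inoculum fraction, or about 2.3 at 20%.

1. Start triplicates from one active culture, using 1 mM ammonium and a 20% inoculum taken at 600–700 µM nitrite. Measure nitrite on day zero. Your 3 °C spacing from 16 °C upward is fine, but add 13 °C.
2. Sample warm bottles about twice weekly and cold ones every two to four weeks.
3. Take each bottle's rate as the slope of ln(nitrite) against time during exponential growth. Record final nitrite too, since earlier, lower plateaus in warmer bottles indicate inhibition.
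4. Carry the apparent winner, its neighbors and a 16 °C control through three or more passages, always transferring at the same nitrite concentration and dilution.
5. Plot rate against passage number. Reject any temperature where rate or final nitrite keeps dropping relative to the control. Add passages if you cannot tell.
6. Report the fastest stable temperature, and list temporary activity separately. Fit a curve only to settled rates.

Allow a year or more for the cold end. Check small nitrite gains against uninoculated bottles and for evaporation, and count cells before claiming growth at either extreme.

The evidence for this decline comes from one strain, so there is no standard correction to subtract. If your rates hold across transfers, 22 °C stands.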